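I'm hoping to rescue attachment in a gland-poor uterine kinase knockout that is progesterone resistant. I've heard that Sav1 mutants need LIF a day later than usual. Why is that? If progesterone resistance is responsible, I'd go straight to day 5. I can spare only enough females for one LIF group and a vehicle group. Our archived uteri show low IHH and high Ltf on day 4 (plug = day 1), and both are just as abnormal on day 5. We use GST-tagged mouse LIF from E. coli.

The timing is understood better than its cause. In Sav1(f/f) Pgr-Cre mice, the uterus responds weakly to progesterone and isn't receptive on day 4. It approaches receptivity about a day later, as IHH and Ltf normalize, and LIF then restores attachment. Weak progesterone signaling may set that delay, but another developmental consequence of Sav1 loss could do so instead, in which case your line's resistance would predict nothing.

I would choose day 4. With more animals you would compare both days against vehicle. With only one treated group, the reason to try day 5 first would be IHH and Ltf normalizing a day late, and yours don't. Day 4 is also the schedule that works in other gland-defective mice.

1. Assign plugged mutants to LIF or vehicle. Keep the vehicle group despite the shortage, since unaided attachment would otherwise look like rescue.
2. On the morning of day 4, inject 50 µg of your LIF intraperitoneally, or the same volume of vehicle.
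3. On day 6, give 100 µL of 1% Chicago Blue in saline intravenously and count the bands.
4. Flush horns without bands. A female with no embryos tells you little about her response to LIF.
5. If the vehicle mice attach well, drop LIF as a requirement for attachment. If only the treated mice do, stay with day 4.
6. If you get sites, assess Bmp2, Wnt4 and vessel exclusion from the primary decidual zone separately, using controls matched for time since attachment. A normal count can hide poor decidualization.

If day 4 leaves you with free blastocysts, test day 5 against vehicle in your next available females before calling the line unresponsive. Should that fail too, confirm the protein's activity and consider induced diapause. For this cohort, book the injections for day 4.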